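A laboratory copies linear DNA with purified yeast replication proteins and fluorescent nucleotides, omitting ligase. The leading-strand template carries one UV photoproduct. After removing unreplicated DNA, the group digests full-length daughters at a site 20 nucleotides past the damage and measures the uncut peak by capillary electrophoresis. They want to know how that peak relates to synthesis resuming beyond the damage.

The peak arises from every daughter that escapes cleavage, so uncut signal = re-primed survivors + lagging-strand survivors. Both can resist cutting at 20 nucleotides. Farther out, lagging-strand daughters are nearly all cleavable, whereas re-priming gaps can exceed 85 nucleotides. Therefore, stagger three sites from about 20 to 85 nucleotides and add their enzymes cumulatively. Both populations are duplex far downstream, so a distant cut cannot distinguish them. Instead, denature and size the survivors, choosing the shortest window that removes Okazaki fragments but retains stalled and restart strands. These distances rest on one system, and losing shorter gaps makes the result a lower bound.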